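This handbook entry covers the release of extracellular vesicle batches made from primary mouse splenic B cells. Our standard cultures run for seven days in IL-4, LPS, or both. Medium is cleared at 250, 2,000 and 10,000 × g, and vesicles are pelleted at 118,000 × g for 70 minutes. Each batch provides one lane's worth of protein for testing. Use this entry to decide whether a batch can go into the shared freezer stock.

The culture stimulus determines which tetraspanins these vesicles show on a blot. CD9 is detectable in all three conditions, CD81 is strong only with LPS present, and CD63 is strong only with both stimuli.

1. Assign CD9 to IL-4-only batches and to comparisons across conditions. CD81 is an acceptable alternative for LPS-containing cultures, but would wrongly fail IL-4-only material.
2. Pilot the antibody for each condition, because the supporting evidence is narrow. Compare all three markers if the species, mouse age, stimulus or culture length changes.
3. Process cell-free medium too, since serum can add CD9.
4. Load about 10 µg beside cell lysate, omitting reducing agent to preserve the epitopes. Confirm loading with Ponceau.
5. Divide the membrane near 50 kDa, so that one lane reports both the tetraspanin below and the debris marker calnexin above.
6. Release batches with marker above the medium blank and no calnexin, provided the lysate shows it. If the marker is missing, test a known positive to exclude a blotting fault. Never reject an IL-4-only batch for lacking CD81 or CD63.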